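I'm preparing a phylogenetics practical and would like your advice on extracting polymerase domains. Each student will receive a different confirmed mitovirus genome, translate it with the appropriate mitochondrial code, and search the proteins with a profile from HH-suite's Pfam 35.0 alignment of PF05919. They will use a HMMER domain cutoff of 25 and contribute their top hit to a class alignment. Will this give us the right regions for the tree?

Yes, the top hit is the right choice for this exercise. Extra filtering becomes necessary when this profile is used at such a low cutoff to trawl big databases of unidentified proteins. There, reverse transcriptase-like proteins make up the bulk of the results, and each hit has to be compared against reverse transcriptases before it is called viral.

Your students will start from confirmed mitovirus genomes. These encode an RNA-dependent RNA polymerase and no reverse transcriptase, so the search only has to locate a domain whose identity is already settled. You can use the profile and cutoff as they stand.

Have each student run hmmsearch on the translated proteins, save the domain table, and select the highest-scoring match. They should cut out that region using its envelope coordinates and name the sequence with the genome accession, so that every tip can be traced to its source. Pool the extracted regions, align them, trim poorly aligned ends as you normally would, and build the class tree.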